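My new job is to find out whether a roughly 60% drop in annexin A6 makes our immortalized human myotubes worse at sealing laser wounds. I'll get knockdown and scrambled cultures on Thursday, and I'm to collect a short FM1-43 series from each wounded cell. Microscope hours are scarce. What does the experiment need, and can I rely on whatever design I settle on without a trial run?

A quick tally of dye failures could undersell the effect. I expect about half the knockdown traces to be unclassifiable, yet most wounded knockdowns, and few controls, to detach within an hour.

I can adopt the bookkeeping untested: use grids, map unwounded neighbors too, retain undetermined traces, count every one-hour absence and stain for viability. The pattern itself needs checking here, because labs' results differ, and detachment alone won't prove failed repair.

Thursday will be my trial. If traces are ambiguous, neighbors hold and remaining cells are alive, I'll report loss and viability alongside dye.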